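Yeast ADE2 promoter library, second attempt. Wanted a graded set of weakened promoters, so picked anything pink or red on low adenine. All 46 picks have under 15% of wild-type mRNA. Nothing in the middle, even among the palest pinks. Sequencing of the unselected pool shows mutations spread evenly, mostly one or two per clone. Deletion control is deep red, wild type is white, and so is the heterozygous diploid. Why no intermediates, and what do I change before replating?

Your intermediates are almost certainly among the white colonies. Red pigment builds up only when Ade2 becomes limiting, which your picks put at roughly 15% of wild-type expression. The white heterozygote, at presumably half the normal dose, fits that. Picking by colour therefore selects only severe mutants, however pale the pink.

1. Check the existing plates first. Sequence about 50 white colonies and measure mRNA in 20 to 30 mutants, favouring changes near the sites hit in your reds. Expect many to be near wild type, since one or two mutations often do little.
2. Change to a graded readout. Put the library upstream of GFP or luciferase, integrated at one locus in an Ade+ strain, as the red pigment fluoresces. Read a few hundred clones in plates, or sort into four to six bins.
3. Keep adenine and growth phase constant when measuring, because adenine represses the promoter.

If intermediates prove rare, target mutations to the edges of the sites your reds identify, or combine mild ones.

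If you need to keep the colour screen, destabilise Ade2 with a degron so that the wild-type promoter gives barely white colonies. Modest losses should then turn pink, but calibrate with a few measured clones before plating the library. Lowering adenine further is unlikely to move the threshold enough.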